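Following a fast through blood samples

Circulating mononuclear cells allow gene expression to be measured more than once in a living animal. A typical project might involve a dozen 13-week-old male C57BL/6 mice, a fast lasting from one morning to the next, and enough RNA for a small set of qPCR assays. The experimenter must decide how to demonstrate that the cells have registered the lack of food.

The evidence to seek is a group-level decline in the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. Borrowing the PPARα markers used in humans can disguise a successful fast: in these mouse cells, Cpt1a and Slc25a20 are not clearly induced, and Plin2 is reduced. Laboratories differ in their findings, so begin by running both panels on fed and fasted samples from the same animals, matched for hour. Verify weight loss, elevated ketones and steady reference genes. Keep the PPARα markers if they rise, and if only the SREBP-1 genes respond as expected, rely on them.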